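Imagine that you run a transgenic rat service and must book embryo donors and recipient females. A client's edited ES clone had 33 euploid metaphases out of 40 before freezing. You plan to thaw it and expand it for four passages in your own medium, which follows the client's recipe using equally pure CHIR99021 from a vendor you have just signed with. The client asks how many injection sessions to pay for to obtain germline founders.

The usual approach is to book sessions from the success rate of clones with similar karyotypes, but that assumes the cells you inject will still match their report. A different source of CHIR99021 can leave twice as many cells aneuploid, or more, in fewer passages than you have planned. You may see nothing wrong in the dish, and aneuploidy reduces germline transmission.

So, before ordering animals, obtain some of the client's inhibitor. Thaw one vial, leave the others frozen, and carry half the cells in each product for your four passages. Read about 55 G-banded spreads per half with the labels hidden.

Now take the euploid proportions, c for the client's product and v for your vendor's. With n spreads each, the 95% interval is c − v ± 1.96 × √[(c(1 − c) + v(1 − v))/n]. Use your vendor only if v reaches your injection standard and the upper limit is tolerable. Otherwise, count more or expand unexposed cells in the client's product.

Only then quote your normal number of sessions, and recheck the karyotype before injecting. The evidence here is slim and provides no conversion from lost euploidy to extra sessions.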